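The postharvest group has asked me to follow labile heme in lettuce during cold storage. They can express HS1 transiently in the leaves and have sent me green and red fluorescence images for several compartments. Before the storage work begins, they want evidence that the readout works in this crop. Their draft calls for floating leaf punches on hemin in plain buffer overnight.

These ratios arise when heme inside cells quenches EGFP relative to mKATE2. Surfactant-free hemin probably enters leaves poorly, so even cytosolic readings could stay flat. I'll boost internal production with 0.5 to 2 mM 5-aminolevulinic acid in darkness and separately suppress it with 125 to 500 µM gabaculine, each for 24 hours with mocks. EGFP/mKATE2 should drop and climb, respectively, in cytosol, plastids and mitochondria, with little nuclear change. Findings vary between labs, and lettuce may differ from tobacco, so I'll keep their hemin treatment as a comparison.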